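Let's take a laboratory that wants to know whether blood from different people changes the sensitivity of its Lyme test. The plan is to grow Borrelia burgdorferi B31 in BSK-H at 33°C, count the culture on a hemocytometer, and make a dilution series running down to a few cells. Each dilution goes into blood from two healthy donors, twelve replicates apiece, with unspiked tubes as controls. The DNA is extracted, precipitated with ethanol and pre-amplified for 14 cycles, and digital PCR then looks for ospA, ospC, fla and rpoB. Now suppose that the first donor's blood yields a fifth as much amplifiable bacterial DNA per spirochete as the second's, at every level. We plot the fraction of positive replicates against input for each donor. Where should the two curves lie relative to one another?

Near the detection limit, a replicate is positive when at least one amplifiable target reaches the pre-amplification. If your first donor's blood yields a fifth as much, it needs about five times the input for the same chance. Pre-amplification makes surviving molecules easier to see but cannot replace lost ones.

One concern is the hemocytometer count, since thin, motile spirochetes are hard to count and could plausibly be misjudged by roughly twofold. However, both donors receive the same dilutions, so that error moves both curves together. It affects the absolute detection limit while leaving their separation intact.

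Another is that targets arrive in packets, because each spirochete carries several genome copies. If recovery were so good that one cell almost always gave a positive in either blood, both curves would reflect only whether a tube received a cell, and the gap would shrink. That would require several amplifiable targets per cell to reach the reaction even from the poorer blood. After extraction, precipitation and sampling losses, some narrowing is plausible, but complete overlap is unlikely.

Expect the first donor's curve to lie to the right of the second's, roughly parallel on a logarithmic input axis and displaced by about fivefold, or 0.7 log units, somewhat less if recovery per cell is high. Where the second donor reaches 95% positives, the first should be near 45% under simple Poisson sampling. The curves will meet at 100% at high inputs and approach zero as the input vanishes.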